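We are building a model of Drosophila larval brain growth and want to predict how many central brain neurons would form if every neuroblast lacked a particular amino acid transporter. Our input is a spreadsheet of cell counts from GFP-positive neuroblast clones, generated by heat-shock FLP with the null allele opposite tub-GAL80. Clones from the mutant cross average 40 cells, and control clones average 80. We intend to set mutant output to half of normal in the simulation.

That parameter depends on which cells turned green. Besides true recombinants, the central brain produces heterozygous lineages whose neuroblasts have heritably silenced tub-GAL80. Their normal output inflates your mutant average.

The best input comes from new clones genotyped blind to size, using transporter staining or loss of a GAL4-independent marker distal to the FRT on the GAL80 arm.

For the existing spreadsheet, derive a correction. Count neuroblast clones per lobe, empty lobes included, in matched larvae without heat shock (b) and induced larvae (m). If induction leaves background unchanged, b of every m clones are false, so f ≈ b/m. Heat-shocked larvae lacking FLP help show whether leaky recombination inflates b.

If heterozygotes grow normally, the true mutant mean x satisfies 40 = 80f + (1 − f)x. Hence x = (40 − 80f)/(1 − f).

Were f a fifth, x would be 30, and your simulation would overpredict output by a third. Insertions vary widely, so measure f yourself. Bootstrap over brains, and run the corrected model as a sensitivity analysis beside the raw one.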